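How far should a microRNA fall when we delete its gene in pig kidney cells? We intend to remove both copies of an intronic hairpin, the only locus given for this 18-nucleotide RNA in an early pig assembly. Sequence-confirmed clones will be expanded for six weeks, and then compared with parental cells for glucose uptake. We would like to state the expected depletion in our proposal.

Leftover RNA from before the edit is the obvious worry, but six weeks of clonal growth will dilute it away. Less secure is the idea that one entry in an early assembly means one source in the cell. Tandem repeats are mostly missing from such references, and a short product of theirs can be attributed to an identical stretch somewhere else.

If your intronic hairpin is such a stretch, depletion will be smaller than promised, and normal glucose uptake would say little about the RNA. Human miR-1275 and miR-4466 raise this possibility, because both match transcribed ribosomal DNA besides their chromosome 6 genes. Whether the repeats supply the mature forms is disputed, with mixed results across labs, and none of that establishes what happens in pigs.

Write that you expect complete loss if the hairpin is the sole source, and that you will test this. Run the mature sequence against the most complete pig assembly and a full ribosomal repeat, spacers included. Additional matches are only candidates, and their number won't give you a percentage. Get that figure by measuring mature RNA in each clone against the parental cells, before interpreting glucose uptake.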